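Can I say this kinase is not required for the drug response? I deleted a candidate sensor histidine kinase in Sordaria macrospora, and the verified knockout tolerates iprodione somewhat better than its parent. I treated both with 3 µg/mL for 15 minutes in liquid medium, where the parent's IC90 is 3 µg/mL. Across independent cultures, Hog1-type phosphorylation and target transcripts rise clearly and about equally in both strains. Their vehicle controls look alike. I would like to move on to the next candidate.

The detail that matters is that your treatment equals the parent's IC90, measured in the same medium. Dividing dose by IC90 gives 3/3 = 1.

A responding sensor mutant can mislead when the drug is applied far above the growth-inhibitory concentration. With fludioxonil, for instance, something like a hundredfold excess can partly bypass a sensor that is required at lower doses. In that situation, you would titrate downward before judging the deletion. You are already working at a dose that just inhibits growth strongly and clearly activates the parent, so a large excess cannot explain your result.

Go ahead with the ordinary reading. Calculate induction against each strain's vehicle control, show the baselines, and report the difference between strains with its uncertainty. You can write that this kinase is not required for pathway activation by 3 µg/mL iprodione at 15 minutes. Report the modest tolerance separately, since growth and acute signaling need not track each other. Then move on to your next candidate.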